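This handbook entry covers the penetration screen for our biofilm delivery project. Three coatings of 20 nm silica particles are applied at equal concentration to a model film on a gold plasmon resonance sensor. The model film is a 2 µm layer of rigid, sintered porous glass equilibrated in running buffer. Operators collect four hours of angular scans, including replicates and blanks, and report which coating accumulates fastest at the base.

1. Check what the film is made of. Living biofilms can loosen and depress the angle despite penetration, making minimum reflectivity the better early readout. Sintered glass cannot loosen that way, so use the ordinary angle analysis.
2. Fit each resonance angle and subtract its value at injection, because particles displacing buffer near the gold raise it.
3. Subtract the matching blank's shift to remove drift and buffer effects.
4. Rank coatings by the rate of the corrected rise, which tracks basal accumulation. Treat differences within replicate variation as ties.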